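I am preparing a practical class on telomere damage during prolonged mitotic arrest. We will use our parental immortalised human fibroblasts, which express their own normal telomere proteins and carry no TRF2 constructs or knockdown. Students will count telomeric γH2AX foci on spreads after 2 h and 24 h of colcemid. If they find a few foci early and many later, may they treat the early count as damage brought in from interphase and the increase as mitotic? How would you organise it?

They may read it just that way. The case to remember is that of TRF2-depleted fibroblasts given a Ser62 mutant, where metaphase foci are present by 2 h despite good protection in interphase. With those mutants, or any new allele, interphase nuclei need to be scored directly.

Your cells have only their own unaltered TRF2. With normal telomere proteins, these fibroblasts appear to need roughly four hours of arrest before losing protection, so the 2 h sample comes early enough to serve as a baseline.

Split one culture into matched dishes and give them 100 ng/mL colcemid for 2 h or 24 h. Prepare and stain both sets alike, and have students count the γH2AX foci that overlap telomere signals in each spread. Ask them to tabulate the mean at each time and subtract the early mean from the late one. They should present the first value as inherited damage and the rise as the effect of prolonged arrest.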